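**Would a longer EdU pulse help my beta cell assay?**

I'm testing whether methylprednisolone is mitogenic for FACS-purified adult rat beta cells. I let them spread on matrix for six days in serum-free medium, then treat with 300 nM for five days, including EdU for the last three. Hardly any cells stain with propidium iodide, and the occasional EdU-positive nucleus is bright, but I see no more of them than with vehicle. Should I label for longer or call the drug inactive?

Extra EdU-positive nuclei appear only if cells can still respond when the steroid reaches them. After six days of spreading, yours may have lost that ability without dying. Longer labeling won't restore it, and you can't call the drug inactive.

On fresh cultures, start 300 nM on day 1, certainly by day 3, and replenish it every three days. Keep your days 8–11 pulse, since ongoing treatment sustains recruitment through the second week. This cutoff isn't widely replicated, so also compare days 1–6 with days 6–11, using identical pulse lengths and separate vehicle controls.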